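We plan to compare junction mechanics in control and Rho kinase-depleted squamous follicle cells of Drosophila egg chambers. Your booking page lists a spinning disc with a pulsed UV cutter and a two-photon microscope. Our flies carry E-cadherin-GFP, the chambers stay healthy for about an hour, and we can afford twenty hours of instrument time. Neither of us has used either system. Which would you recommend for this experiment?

I would use the spinning disc with the UV cutter. Squamous follicle cells are thin and superficial, so two-photon depth offers little, while fast camera imaging captures initial recoil and is easier to learn.

1. Spend about four hours on training and calibration, twelve on data and four on repeats.
2. Dissect small batches in Schneider's medium with 10 to 15% serum and 0.2 mg/ml insulin. Remove the muscle sheath, mount on glass without squashing and finish within 45 minutes.
3. Use a 60x or 63x high aperture objective that transmits UV. Find the lowest power that reliably severs control junctions without bubbles or nurse cell damage, then keep it fixed.
4. Record five frames before cutting, then two to five frames per second for 30 seconds. Compare initial vertex separation speeds.
5. Aim for 15 to 20 chambers per genotype, with one cut each, over three or more days. Alternate genotypes and match stage, position and junction orientation.

Check beforehand that E-cadherin-GFP outlines the cells in both genotypes, because it becomes faint and patchy as they flatten. Add a membrane marker if needed. Rho kinase depletion should slow recoil, so confirm that motionless junctions were severed, since bleached ones recover fluorescence in place.

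Choose the two-photon only if UV cuts keep damaging the underlying nurse cells, and first confirm that it is configured for ablation.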